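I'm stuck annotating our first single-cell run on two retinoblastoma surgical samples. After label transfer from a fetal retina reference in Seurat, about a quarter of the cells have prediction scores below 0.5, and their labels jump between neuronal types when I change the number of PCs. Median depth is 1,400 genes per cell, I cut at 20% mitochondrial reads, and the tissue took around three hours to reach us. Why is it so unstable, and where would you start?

Most likely those are tumor cells, which have no true match in fetal retina, so small changes tip them between labels. They resemble cone precursors but can also express ganglion and horizontal genes such as GAP43 and ONECUT1, which may split the prediction. Damage during transport comes next, then doublets.

1. Cluster each sample without the reference and overlay prediction scores, gene counts, mitochondrial percentage and FOS/JUN.
2. If low scores track poor quality, try a 10% mitochondrial cutoff and a 500-gene minimum. Run scDblFinder too, but don't call doublets on mixed markers alone.
3. Check cone precursor and proliferation markers (CRX, RXRG, THRB, MKI67), including in cells labeled ganglion or horizontal, remembering that tumor cells needn't be cycling.
4. Run inferCNV against immune or glial cells, looking for 1q, 2p or 6p gain and 16q loss.

Label clusters with those changes as tumor, although a flat profile doesn't exclude it. Leave unresolved cells unassigned rather than tuning PCs until the labels settle.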